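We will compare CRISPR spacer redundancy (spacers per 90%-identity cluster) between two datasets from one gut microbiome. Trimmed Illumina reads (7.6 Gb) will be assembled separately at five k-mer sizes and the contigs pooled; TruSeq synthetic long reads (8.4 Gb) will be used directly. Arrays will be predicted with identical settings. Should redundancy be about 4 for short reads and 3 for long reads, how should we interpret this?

At face value, scores of 4 and 3 suggest that short reads recover each spacer more often, perhaps by capturing more array variants.

A different assembler might shift the short-read score by breaking or merging arrays differently, but a much larger effect is built into our procedure. One assembly usually collapses all the reads from an array into one contig, giving a redundancy near 1. Pooling five assemblies of the same reads can then count each spacer up to five times. A score of about 4 is what we would expect if most spacers were simply recovered at most k-mer sizes, whichever assembler we used. In contrast, the long reads largely represent separate DNA molecules, so their score reflects repeated sampling of the population.

The difference therefore cannot be read as better recovery or greater diversity in the short reads. We will score each assembly separately or remove duplicate contigs, expecting redundancy to fall towards 1, and compare the datasets by the number and overlap of their distinct spacer clusters.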